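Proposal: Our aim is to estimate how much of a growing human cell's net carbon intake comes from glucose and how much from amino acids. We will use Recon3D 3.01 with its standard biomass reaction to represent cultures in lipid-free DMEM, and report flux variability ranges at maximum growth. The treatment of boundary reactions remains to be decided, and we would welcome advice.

Review: Reporting ranges already answers the usual objection that flux solutions aren't unique. A budget also depends on all material entering through the routes being counted. Models can carry unlisted inflows that compensate for gaps in their chemistry, so that neither keeping nor simply removing them works.

This model draws triglyceride through a default sink because it cannot synthesise its generic phospholipid chains, Rtotal, Rtotal2 and Rtotal3. With the sink open, you would understate the carbon needed from the medium. With it closed, nothing grows.

Close all sinks, demands and uptake other than medium and oxygen, and supply the missing chemistry. Pool one each of cytosolic stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA reversibly into four Rtotal-CoA, and connect that reversibly to the other two forms. State the equal proportions as an assumption. Before drawing up the budget, demonstrate synthesis of each donor, restored growth, and no carbon or ATP production without uptake.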